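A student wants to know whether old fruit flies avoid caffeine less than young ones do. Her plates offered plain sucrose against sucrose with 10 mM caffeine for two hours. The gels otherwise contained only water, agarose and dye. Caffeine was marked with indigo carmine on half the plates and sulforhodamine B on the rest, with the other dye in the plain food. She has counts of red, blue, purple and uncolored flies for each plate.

**1. Most people would start by averaging the two dye arrangements. Is that right here?**

Yes. A liking for one dye favors caffeine on half the plates and plain sucrose on the others, so averaging cancels it, provided both colors stay visible.

**2. When would that approach mislead, and does her experiment qualify?**

It can mislead with papaverine, which makes indigo carmine less visible over time. Hidden meals then inflate avoidance and lower apparent participation, so papaverine is always paired with sulforhodamine B, and the plain food with indigo carmine. Her compound is caffeine, for which this problem has not been reported. She should keep both arrangements and go on swapping dyes.

**3. How should she calculate and compare the results?**

She should report participation as colored flies divided by all flies and retain plates reaching 50%. Each plate's index is (caffeine color − plain color)/(red + blue + purple), so avoidance is negative. She should then weight both arrangements equally within each age group and compare ages, treating plates as replicates.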